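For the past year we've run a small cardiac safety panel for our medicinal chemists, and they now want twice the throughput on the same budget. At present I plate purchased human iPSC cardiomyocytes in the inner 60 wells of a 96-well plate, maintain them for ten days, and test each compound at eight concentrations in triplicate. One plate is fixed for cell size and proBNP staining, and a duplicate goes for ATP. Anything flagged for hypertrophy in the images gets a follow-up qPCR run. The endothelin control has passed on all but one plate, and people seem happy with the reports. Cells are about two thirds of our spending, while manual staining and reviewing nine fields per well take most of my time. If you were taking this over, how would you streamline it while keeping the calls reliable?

I'd move to 384-well plates, drop the duplicate ATP plate and spend some of the savings on qPCR for every compound. Size and proBNP staining can miss moderate hypertrophic signaling in these cells even when endothelin passes, and confirming only flags never recovers those compounds. Measure NPPA and NPPB at 24 hours in sister wells at the two highest nontoxic concentrations, pooling wells if RNA yield requires it.

Start around 5,000 to 8,000 viable cells per well, checking the supplier's guidance, which should cut cells per well about three- to fourfold. The inner 240 wells hold nine compounds in your current design plus 24 controls.

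Use nuclear counts and a fixable dead-cell stain to read toxicity on the imaging plate. These can miss metabolic injury, so add a fixable, potential-sensitive mitochondrial dye and keep ATP for ambiguous compounds.

To recover your time, borrow a dispenser or use a 16-channel electronic pipette, leaving residual liquid during washes to protect the cells. Acquire about four fields at 10x, analyze them in CellProfiler, and review only controls, flags and a few random negatives. Subsampling your old images will show how few fields preserve your calls.

Before switching, run 10 to 12 previously tested compounds, including weak positives and negatives, on two separate platings. Look for matching imaging calls, potencies within about threefold and an endothelin proBNP Z′ near 0.5. Sensitivity may vary by line, so add a moderate control, such as 10 nM bryostatin-1, and let imaging clear compounds only if it reliably detects that. Keep the ten-day culture so the biology stays comparable.

If 384-well handling is impractical, stay in 96 wells. Dropping the ATP plate alone halves cell use, and six concentrations in triplicate would help cover the extra staining and qPCR.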